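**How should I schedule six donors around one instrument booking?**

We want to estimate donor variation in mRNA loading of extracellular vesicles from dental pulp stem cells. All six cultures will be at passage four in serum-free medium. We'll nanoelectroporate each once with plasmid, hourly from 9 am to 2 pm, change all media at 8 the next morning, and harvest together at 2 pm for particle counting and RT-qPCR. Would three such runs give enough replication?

**Best answer**

Serum vesicles are the usual objection to particle counts, but your medium excludes them. The detail I'd examine is that every sample comes long after its stimulus, and by differing amounts. A short-lived response is then mostly gone, and what remains depends on the delay. Pharmacologists meet this with tempol, an antioxidant whose effect on a skin damage marker is visible at thirty minutes and absent next day, possibly because damage resumes as the drug clears.

Your collections begin 18–23 hours after poration. You may underestimate every donor and mistake position in the queue for biology. More runs would just reproduce that bias.

Settle the window before the replicate count. In adipose-derived stem cells, vesicle mRNA peaks as soon as cellular mRNA does, around 8 hours, and falls rapidly even though expression continues and particle release peaks around 12. Pulp cells may differ, so pilot two donors, collecting and replacing medium every 4 hours from poration to 32 hours. Measure copies and particles, and cut off where fractions bring many particles but little transcript. Provisionally book for 0–16 hours, timed from each culture's own pulse, and calculate replication from the scatter within the window you choose.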